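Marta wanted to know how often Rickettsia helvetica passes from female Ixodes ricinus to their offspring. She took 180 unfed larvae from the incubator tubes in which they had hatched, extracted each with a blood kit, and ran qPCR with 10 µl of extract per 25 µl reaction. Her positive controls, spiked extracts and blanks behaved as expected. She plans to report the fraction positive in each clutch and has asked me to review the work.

Ticks taken off a host, even flat ones, can yield extracts that completely block a qPCR target while other extracts amplify normally. Such collections call for about 2 µl per reaction, validated by counting spike failures for each target across dozens of extracts. Reports vary between laboratories, so a local check is worthwhile.

Marta's larvae, however, went straight from their hatching tubes to extraction and never attached to anything. That concern does not apply, and her spiked controls agree. Using less template would only sacrifice sensitivity. She should keep 10 µl and report the fractions as planned.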